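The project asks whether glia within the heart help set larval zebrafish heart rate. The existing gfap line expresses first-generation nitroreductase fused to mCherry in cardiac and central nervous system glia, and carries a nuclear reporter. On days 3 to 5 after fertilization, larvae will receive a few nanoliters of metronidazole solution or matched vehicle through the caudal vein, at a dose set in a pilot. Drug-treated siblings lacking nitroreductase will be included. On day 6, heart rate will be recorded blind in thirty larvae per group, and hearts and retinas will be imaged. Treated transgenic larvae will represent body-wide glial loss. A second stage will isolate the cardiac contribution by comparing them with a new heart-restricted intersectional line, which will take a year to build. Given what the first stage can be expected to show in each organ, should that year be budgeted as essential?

The case for a new line assumes that injected larvae will lose glia everywhere. The transgene determines which cells can be killed, but drug exposure determines which actually die. How much metronidazole will each organ see?

First-generation nitroreductase is inefficient, and ablation usually requires bathing larvae in roughly five to ten millimolar drug for many hours. Metronidazole dissolves in water to only about sixty millimolar. A few nanoliters spread through a larva of several hundred nanoliters will be diluted around a hundredfold, to below one millimolar, and will then leak into the surrounding water. The pilot can adjust the dose only within those limits of solubility and volume, and daily injections are unlikely to accumulate. The drug enters nervous tissue readily, so I see no barrier protecting the retina or brain, but I expect their exposure to be too weak and brief for much killing.

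The heart is placed differently. Blood from the caudal vein returns to it before reaching the head, so its thin wall meets each bolus at a much higher concentration. Three such pulses could kill some cardiac glia, although their brevity makes that uncertain. I am fairly confident that retinal glia will largely survive, and I tentatively expect partial loss in the heart.

That would change the meaning of any shift in heart rate. Vehicle injections and drug-treated siblings account for injury and drug toxicity, and blind recording limits observer bias, so I could reasonably attribute a shift to ablation. Yet the group labelled as body-wide loss might already be largely heart-restricted, and the year would buy a comparison between two cardiac ablations. If neither organ loses glia, delivery needs fixing, which a new line would not accomplish. Only substantial central loss would create the need originally envisaged.

I would budget the year as contingent rather than essential. I would run the first stage, adding brain imaging in the same larvae because the retina cannot vouch for the centres controlling heart rate, and commission the line only if cardiac loss proves inseparable from central loss.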